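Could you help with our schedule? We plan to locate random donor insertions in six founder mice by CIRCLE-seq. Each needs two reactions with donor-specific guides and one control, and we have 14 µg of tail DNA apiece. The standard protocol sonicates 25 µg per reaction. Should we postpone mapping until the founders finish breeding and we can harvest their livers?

Your delay rests on an input figure inherited from one preparation method. Such figures include that method's losses, and can shrink when a step changes. The 25 µg assumes that only 1% becomes circles, so accepting it could mean needlessly breeding founders before you know what they carry.

Recovery can depend strongly on how you break the DNA, possibly because sonicated ends ligate poorly. Enzymatic fragmentation can deliver the necessary 250 ng from about 3.5 µg, although the evidence is too thin to book dates on.

Run a pilot now. Digest 3.5–4 µg of similarly extracted spare DNA to 300 bp in EDTA-free buffer, make circles, and divide their mass by the input. Three reactions require 750 ng, so your 14 µg suffices at about 5.4% recovery. If you clear that, map before breeding, and leave time for junction PCR. Wait for more tissue only if you don't.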